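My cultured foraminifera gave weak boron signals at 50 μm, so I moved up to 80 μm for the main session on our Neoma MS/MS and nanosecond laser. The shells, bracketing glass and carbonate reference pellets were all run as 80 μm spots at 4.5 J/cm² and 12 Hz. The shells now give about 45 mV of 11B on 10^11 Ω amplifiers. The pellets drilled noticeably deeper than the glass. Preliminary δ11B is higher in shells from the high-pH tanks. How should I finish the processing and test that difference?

You can use normal standard-sample bracketing. Enlarging the spot raises carbonate δ11B on this instrument when the glass is left at a smaller diameter. Your glass was also ablated at 80 μm, with the same fluence, repetition rate and mode, so that mismatch is absent. The deeper pellet craters call for no adjustment either, since equal diameters remain appropriate for materials that ablate faster than glass.

1. Subtract the gas blank from both boron signals. Select the stable part of each ablation, excluding surface contamination and anything recorded after the beam broke through the shell. Apply the same selection rules to every treatment.
2. Calculate 11B/10B for each analysis. Divide each shell or pellet ratio by the mean ratio of the glass analyses on either side, and call the result Q.
3. Convert to the delta scale with δ11B = 1000 × [Q × (1 + G/1000) − 1], where G is the accepted δ11B of your glass in per mil.
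4. Subtract the accepted value from each reference pellet's result. Confirm that these offsets lie within combined uncertainty and do not track signal strength or B/Ca. If they fail, look for ordinary causes such as skimmer cone deposits, which should be cleaned off between sessions anyway.
5. Estimate uncertainty from the precision of the spots and the repeatability of the standards. Your signal should typically support precision better than 1‰.
6. Average the spots for each shell and then the shells for each tank. Compare treatments using tanks as the independent replicates, and give the difference with its confidence interval.

If the reference materials pass and the interval excludes zero, report the higher δ11B as a real difference between treatments. An increase with pH is the expected direction for foraminiferal calcite. Your move to 80 μm requires neither a correction nor another session.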